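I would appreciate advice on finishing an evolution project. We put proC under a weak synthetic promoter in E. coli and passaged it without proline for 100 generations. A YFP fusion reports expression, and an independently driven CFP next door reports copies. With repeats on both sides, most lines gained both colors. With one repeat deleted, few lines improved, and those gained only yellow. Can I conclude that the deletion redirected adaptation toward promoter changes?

You first need to measure proC copies in the yellow-only lines. Gaining both colors supports amplification, but gaining only yellow can reflect it too. Your deletion leaves repeat-independent duplication available, and this may still supply winners faster than promoter mutation does. Because CFP makes no proline, it need not be included. Such events could account for much of your yellow-only class.

1. Isolate a bright and a dim colony per line, with minimal time on proline, since extra copies are readily lost.
2. Quantify proC and a remote single-copy gene by qPCR, including ancestral replicates to set the single-copy range. At near-perfect efficiency, copies equal 2^(−ΔΔCt), with ΔΔCt being (proC Ct − reference Ct) in the isolate minus the same quantity in the ancestor.
3. Sequence each isolate's promoter.
4. Read YFP after brief nonselective growth, subtract background, and divide the fold gain by copies. Amplification alone gives about one, and clearly more suggests an additional mutation.

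Verify assignments by junction sequencing or promoter reconstruction. Isolates showing neither change need a search upstream and for trans-acting mutations.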